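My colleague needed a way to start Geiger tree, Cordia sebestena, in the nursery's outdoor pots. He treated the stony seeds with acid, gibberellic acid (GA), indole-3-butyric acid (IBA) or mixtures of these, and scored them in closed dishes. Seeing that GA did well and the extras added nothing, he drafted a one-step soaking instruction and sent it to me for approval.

I would hold approval until he has pot results. In draining soil, GA alone can fail while apparently useless additions succeed together, possibly because scarification admits the hormone before irrigation removes it. That is unconfirmed for this species, so he should compare untreated seed, each single treatment, acid plus GA, and the full sequence of acid, GA and IBA. He needs roughly 70 seeds each, normal nursery soil and watering, and at least two months of counts. Only live seedlings per seed sown there can justify deleting a step.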